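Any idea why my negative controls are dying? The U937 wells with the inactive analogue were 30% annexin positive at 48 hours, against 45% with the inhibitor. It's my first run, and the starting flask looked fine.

My best bet is stress shared by both sets of wells, from crowding or DMSO, although the analogue itself could be toxic. Healthy U937 are usually about 5 to 10% annexin positive, so I wouldn't interpret the 45% yet. I'd consider these causes, in order:

1. The cells overgrew or the wells dried down. U937 double roughly daily, so a healthy flask can give exhausted wells by 48 hours. Seed log-phase cells at 100,000 to 200,000/ml in fresh medium, and fill the outer wells with PBS.
2. There was too much DMSO. Keep it at 0.1% or less, matched across wells, and premix compounds in medium before adding them.
3. The analogue has off-target toxicity. It is only inactive against the intended target, and can still kill cells, especially around 10 µM and above. Titrate both compounds and look for a dose where only the inhibitor kills.
4. Staining or gating inflated the numbers. Pipette gently, spin at 300 × g for five minutes, stain in calcium-containing binding buffer and read within an hour. Set compensation with single stains, and check unstained, compound-treated cells for fluorescence.

One plate should separate these. Run untreated cells, DMSO alone, and both compounds at your current dose and three threefold dilutions, in triplicate. Read at 24 and 48 hours with PI or 7-AAD, alongside cells fresh from the flask. Include a positive control, such as 1 µM staurosporine for four hours, to help place the gates.

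If the fresh cells read high despite excluding trypan blue, suspect staining or gating. If only the plated cells read high, including untreated ones, it is the culture conditions. Death that appears with DMSO points to the solvent, while clean DMSO wells implicate the analogue.

If the background stays high, test for mycoplasma and thaw a new vial. If the two compounds never separate, check the result with a structurally unrelated inhibitor or a knockdown before attributing the death to your target.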